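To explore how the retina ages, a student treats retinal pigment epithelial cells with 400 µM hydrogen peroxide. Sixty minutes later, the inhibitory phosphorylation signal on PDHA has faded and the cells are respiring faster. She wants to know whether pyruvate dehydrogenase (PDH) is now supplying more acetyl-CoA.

**1. Which way has PDH activity most likely moved, and why?**

It has most likely dropped. Losing phosphate releases one brake, but peroxide applies another by reversibly oxidizing three cysteines on the DLAT subunit. This second brake can dominate, and a phosphorylation blot cannot detect it.

**2. How could the cells respire faster with less PDH activity?**

They can burn more glutamine, which enters the citric acid cycle without passing through PDH. She should compare treated and untreated cells both with and without a glutaminase inhibitor. If glutamine explains the rise, blocking its use should remove or reverse it.

**3. Which measurement would answer her question, and what could spoil it?**

She should isolate mitochondria from equally dense cultures at the same time point, using phosphatase inhibitors, and assay PDH directly. She then divides treated activity per milligram of protein by the control value. A ratio below one indicates inhibition. Reductants in her buffers could hide it by reversing the oxidation. Because published findings are mixed, she needs this check before assuming retinal cells follow the pattern.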